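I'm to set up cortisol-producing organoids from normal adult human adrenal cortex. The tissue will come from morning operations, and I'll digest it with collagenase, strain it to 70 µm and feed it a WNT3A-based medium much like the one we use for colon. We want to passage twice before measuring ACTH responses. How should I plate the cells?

The familiar medium tempts me to borrow the rest of the colon method. But that would assume that two tissues with similar nutritional needs also build their structures in the same way. A gel suits stem cells that can each divide into a whole organoid wherever they are set down. Cells that divide little have to gather instead, and fixing them in place probably gets in their way.

Adult adrenocortical cells are the gathering sort. In Matrigel domes they grow adherently and most are lost at passaging, so I could spend the specimen and have little left for the ACTH test.

I'll let them assemble in suspension, with no matrix. That means coating 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, washing twice with PBS, and seeding about 30,000 cells per well directly in medium. I'll feed every three days, keeping the aggregates, and look for floating organoids within a week. Expansion falls markedly after passage three, so I'll book the assay for passage two as intended.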